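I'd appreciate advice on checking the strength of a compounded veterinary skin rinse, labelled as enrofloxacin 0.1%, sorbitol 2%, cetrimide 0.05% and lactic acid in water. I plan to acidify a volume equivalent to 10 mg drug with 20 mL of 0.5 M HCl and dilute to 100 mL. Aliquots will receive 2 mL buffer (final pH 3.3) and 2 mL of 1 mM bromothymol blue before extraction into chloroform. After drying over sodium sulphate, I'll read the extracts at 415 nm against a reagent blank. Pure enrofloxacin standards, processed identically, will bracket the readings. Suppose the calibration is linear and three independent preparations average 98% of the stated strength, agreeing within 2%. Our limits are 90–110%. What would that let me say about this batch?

I start with what makes the chloroform yellow: bromothymol blue carried across by a lipophilic cation. Protonated enrofloxacin does this at pH 3.3, but could the other ingredients carry dye or hinder extraction? Sorbitol is neutral and stays in water, and lactic acid supplies no suitable cation, so neither worries me once the pH is set.

Cetrimide is different. It is a permanently charged, long-chain quaternary ammonium salt that extracts very efficiently with this dye. Acidification and dilution won't remove it, and neither the blank nor the standards contain it.

Is there enough to matter? The 10 mL sample nominally holds 10 mg enrofloxacin, about 28 μmol, and 5 mg cetrimide, about 15 μmol. With dye in excess and similar responses per mole, I'd expect a correctly made rinse to read roughly 150%. A reading of 98% could therefore mean only about 45% of the stated enrofloxacin. I wouldn't report that rough estimate, because the actual cetrimide content and relative extraction efficiencies are unknown. Still, even a fifth of that interference would put the batch below 90%. Linearity and close agreement cannot reveal this bias.

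So I couldn't say the batch passes, and I'd suspect it is substantially under strength. I'd hold it and assay by HPLC, or by direct UV near 277 nm in dilute acid, where these excipients barely absorb. I'd also put a drug-free placebo and a placebo spiked to label strength through the dye method to measure the interference.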